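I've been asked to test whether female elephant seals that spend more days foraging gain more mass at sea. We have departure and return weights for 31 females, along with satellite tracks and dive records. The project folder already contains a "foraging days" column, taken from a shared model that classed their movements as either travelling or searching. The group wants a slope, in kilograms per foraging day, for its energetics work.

The natural first move is to regress mass gain on that column. But a female who sweeps loosely around patches may have many search days filed under travel, while a tight searcher loses hardly any. My slope would then mix search style with search time, and rescaling the column couldn't undo such uneven errors.

So the predictor needs testing first. With non-diving and unreliable intervals fixed as known states, I'll fit two pooled hidden Markov models, one with search and transit and one with focused search, broad search and transit. I'll use gamma steps, zero-mean wrapped Cauchy turns and roughly 25 initialisations each.

I'll adopt the larger model if the mapped tracks show it clearing winding stretches out of transit, and check that broad search links transit to focused search. A better BIC isn't sufficient, and a patternless third state sends me back to two.

Then I'll recount focused, broad and total days for every female and run the regression under both models. If the slope shifts, the group needs to see that. These remain putative foraging days, as broad search could contain slow travel.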